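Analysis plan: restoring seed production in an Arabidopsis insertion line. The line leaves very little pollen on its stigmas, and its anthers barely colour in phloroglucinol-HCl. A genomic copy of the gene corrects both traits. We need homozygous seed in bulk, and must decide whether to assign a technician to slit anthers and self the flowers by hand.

Slitting helps only if usable pollen is trapped, so we will establish that first. Phloroglucinol mainly detects coniferaldehyde residues, and nearly unstained anthers can retain lignin and open normally while their pollen aborts. Complementation could correct both defects independently.

We will section stages 11 to 13 and Alexander-stain intact anthers, using at least three plants each of mutant and wild type. Closed or late-opening anthers holding purple grains will justify trying slitting. Timely opening with green, collapsed grains will indicate abortion, which slitting cannot repair. Until then, we will not call impaired dehiscence likely.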